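What do a DNA assay and a blood strip have in common? A replication origin is often rated by the new DNA detected at one neighbouring site. Since that signal forms a peak, deleting intervening DNA can move the site uphill and exaggerate the origin's strength.

A strip separates plasma from red cells, but protein recovery is highest right beside those cells, for reasons unknown. A piece cut there overstates the rest. In each case, readings are comparable only when they sample equivalent parts.

**Exercise.**

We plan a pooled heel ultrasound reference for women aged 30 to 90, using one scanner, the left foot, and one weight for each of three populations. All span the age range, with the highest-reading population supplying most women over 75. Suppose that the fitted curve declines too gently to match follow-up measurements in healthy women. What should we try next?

**Solution.** Different stretches of this curve rest on different mixtures, and an estimate moves toward whichever members gain influence. The population mix corresponds to the assay site or cutting position. Its shift toward high readings could conceal decline, making normal ageing resemble bone disease. More volunteers in the same proportions wouldn't help.

Constant group weights can let composition become an age effect. This probably explains why the pooled GLI 2023 lung reference predicts greater vital capacity than even its European predecessor beyond about 78 in women and 91 in men. For heels, it needs testing. Calculate each population's weighted share by age band. Then fit the populations separately and average their predictions in fixed thirds. If the mix was responsible, this curve should fall more steeply.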